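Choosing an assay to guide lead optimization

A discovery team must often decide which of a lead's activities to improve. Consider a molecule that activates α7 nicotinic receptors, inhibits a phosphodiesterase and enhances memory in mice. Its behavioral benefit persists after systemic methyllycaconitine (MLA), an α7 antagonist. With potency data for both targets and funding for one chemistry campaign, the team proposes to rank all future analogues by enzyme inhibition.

This ranking assumes that MLA blocked the brain receptors. Yet it penetrates poorly, and 10 mg/kg may occupy only about a sixth of them. For competitive occupancy f, the necessary agonist concentration rises by 1/(1 − f), giving a negligible 1.2-fold shift. The team could therefore discard the very activity that improves memory.

Before committing, select a blocker by measured brain occupancy. NS-6740 is a good candidate, with near saturation expected at 10 mg/kg subcutaneously. Because the MLA estimate has little replication and laboratories' findings vary, verify occupancy locally. Dose separate mice on the behavioral schedule, assay forebrain with an α7 radioligand, and take f as the fractional loss of specific binding relative to vehicle.

Next, challenge a low, consistently effective dose of the lead. The blocker should inhibit the lead's α7 currents, spare the enzyme, block a reference agonist and have no behavioral effect alone.

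If the benefit vanishes, retain α7 in the ranking. Persistence under verified blockade, ideally also in knockouts, justifies testing the enzyme explanation.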